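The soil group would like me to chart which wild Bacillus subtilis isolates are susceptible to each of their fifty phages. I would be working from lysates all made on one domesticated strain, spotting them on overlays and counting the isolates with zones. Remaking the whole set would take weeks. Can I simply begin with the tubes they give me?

Those tubes might undersell some phages. Among temperate Vibrio anguillarum phages, genetically identical stocks from different hosts can differ severalfold in how many strains they inhibit, which is reason enough to look for the same in Bacillus.

Before committing weeks, I'll grow one plaque-purified phage on the domesticated strain and on a susceptible wild isolate, equalise the titres, and compare both across the panel, with dilutions to check for plaques. A mismatch means making second stocks more widely. Otherwise I'll use the supplied tubes and state their host on the chart.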